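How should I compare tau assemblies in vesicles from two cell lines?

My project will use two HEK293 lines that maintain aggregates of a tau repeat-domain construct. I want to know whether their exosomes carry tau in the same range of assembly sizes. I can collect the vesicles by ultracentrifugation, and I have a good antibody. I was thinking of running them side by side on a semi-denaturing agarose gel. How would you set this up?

Best answer: Keep the agarose gel (SDD-AGE) to see whether SDS-resistant aggregates are present, but add a cross-linked comparison. A match by SDD-AGE can conceal a marked difference in small oligomers. That is known for Sup35 NM in pelleted N2a exosomes, so you will need to check whether the effect and the dose carry over to tau from HEK293 cells.

Start by growing a third line that expresses your construct only in soluble form, and collect its exosomes. This is the control you must not skip. With NM, such exosomes give a diffuse smear after cross-linking even though the corresponding lysate has no multimers. With only a lysate control, you could mistake that background for aggregation.

Adjust all three preparations to equal tau, keeping them free of detergent and of amine buffers such as Tris. To 10 µL of each, add 5 µL of 0.015% glutaraldehyde for a final 0.005%. Leave them at 37°C for 15 minutes, quench with 1 µL of 1 M Tris-HCl, pH 8, and go on to SDS-PAGE and a tau blot. Follow the whole procedure before changing any part. The readout is qualitative: look at whether each lane favors monomer and short ladders or larger multimers.

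If the lines differ, do two checks. First, bring the samples to equal total protein using tau-free vesicles, and cross-link at the original dose, one below it and one above it. Equal target can leave total protein around sixfold unequal, and the extra protein may use up reagent. Second, sonicate an aliquot and then cross-link it, because filler vesicles do nothing to how tightly tau is packed. Distinct NM bands survive this treatment.

Patterns that merge once total protein is equal point to cross-linking efficiency. If the difference holds through both checks, report it as support for different assembly states.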